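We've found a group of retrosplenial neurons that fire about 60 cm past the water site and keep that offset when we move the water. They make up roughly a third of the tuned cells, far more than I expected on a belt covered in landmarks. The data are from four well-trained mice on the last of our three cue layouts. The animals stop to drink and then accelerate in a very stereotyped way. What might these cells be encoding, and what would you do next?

My first suspicion is the stereotyped acceleration, which moves with the water. They could also encode distance or time since reward, a strategy that training across three layouts may have strengthened.

1. In existing data, align activity to spontaneous restarts elsewhere. Firing after those suggests movement or distance from any stop.
2. Compare cross-validated models using speed, acceleration, belt position, and time and distance since reward. Slow laps help separate time from distance.
3. Omit water on 10 to 15% of laps, and briefly brake the belt elsewhere on others. Firing only after rewarded stops, at 60 cm regardless of speed, supports reward-referenced distance.

If that holds, image new mice from their first layout onwards to see whether the fraction grows with experience.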